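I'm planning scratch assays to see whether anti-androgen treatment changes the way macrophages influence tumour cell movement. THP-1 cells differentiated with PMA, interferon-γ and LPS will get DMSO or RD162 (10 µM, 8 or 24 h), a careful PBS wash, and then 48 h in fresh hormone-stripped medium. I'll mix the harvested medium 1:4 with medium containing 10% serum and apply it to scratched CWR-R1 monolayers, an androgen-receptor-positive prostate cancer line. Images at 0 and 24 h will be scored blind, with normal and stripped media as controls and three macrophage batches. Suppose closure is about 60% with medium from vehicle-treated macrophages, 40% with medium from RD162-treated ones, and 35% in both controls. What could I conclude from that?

You could conclude that these macrophages release something that speeds CWR-R1 wound closure, and that pretreating them with RD162 removes most of that activity, provided the pattern holds across your three batches. Medium from vehicle-treated macrophages adds 25 percentage points over the controls, whereas medium from treated ones adds only 5, a loss of about 80% of the boost. The matching controls show that the stripped medium itself contributes little.

Because CWR-R1 cells have an androgen receptor, it is natural to wonder whether leftover RD162 is acting on them directly, but the amounts are against it. As a rough estimate, a careful wash leaves 0.1–1% of the original drug, which gives 10–100 nM in the fresh medium and 2–20 nM after your fivefold dilution. Drug released from inside the macrophages could add some tens of nanomolar. That is still well below the high nanomolar to micromolar concentrations normally needed for strong receptor blockade in cells, and serum binding lowers the free concentration further. CWR-R1 is also a castration-resistant line that responds relatively weakly to anti-androgens. Such a trace is very unlikely to cut closure from 60% to 40% in a day.

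The cancer cells receive the same proportion of serum-containing medium in both macrophage arms, the vehicle arm accounts for DMSO and the differentiation agents, and blind scoring protects the measurement. The meaningful difference between the arms is therefore what the macrophages put into the medium after treatment.

Report the 8 h and 24 h exposures separately, using macrophage batch as the unit of replication, and describe the readout as wound closure, since a 24 h scratch includes some growth as well as movement. The result would support your idea that anti-androgen treatment changes how macrophages influence tumour cells, here by weakening their ability to promote closure through secreted factors.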